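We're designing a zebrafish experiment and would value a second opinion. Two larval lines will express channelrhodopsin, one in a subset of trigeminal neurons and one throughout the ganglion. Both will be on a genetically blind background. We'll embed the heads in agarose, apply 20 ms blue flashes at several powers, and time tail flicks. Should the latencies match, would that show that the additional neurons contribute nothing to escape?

A visual startle would be the common objection, but your fish are blind.

My concern is that a claim about all stimulation would rest on instantaneous onsets. These force cells to fire nearly together, which may trigger a response before any moderating influence can act. A broad population and a narrow one can then give the same output.

Your additional trigeminal neurons could be such an influence. Something similar may explain why mouse lines with narrow and broad sensory expression differ more under gradual light, but the mechanism is unproven, and fish may behave otherwise. A match would show similar responses to flashes, and you might write off neurons that matter.

Since the temporal profile of illumination can decide whether lines look different, check with a slow linear ramp too. Begin with 15 s, tune the peak so that the faster line responds early, and give both lines identical ramps. Aim for seven well-spaced ramps per larva, counterbalanced with flashes, and censor nonresponses at the cutoff. Compare each larva's median latency and its trial-to-trial scatter (SD/mean). A hidden contribution could appear in either.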